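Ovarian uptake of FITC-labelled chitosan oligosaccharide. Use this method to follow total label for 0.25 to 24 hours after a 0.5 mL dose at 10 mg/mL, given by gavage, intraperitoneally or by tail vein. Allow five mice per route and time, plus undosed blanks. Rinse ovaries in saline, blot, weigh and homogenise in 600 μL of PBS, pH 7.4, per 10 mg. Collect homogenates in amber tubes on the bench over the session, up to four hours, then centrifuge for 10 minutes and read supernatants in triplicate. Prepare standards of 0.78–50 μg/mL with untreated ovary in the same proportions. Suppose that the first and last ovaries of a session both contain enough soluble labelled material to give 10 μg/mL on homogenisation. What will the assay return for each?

The first homogenate stands for up to four hours longer than the last, which would matter if fluorescein's signal changed during the wait. Its main vulnerabilities are light and acidic pH. Amber tubes protect against bleaching, and roughly 60 volumes of PBS hold the pH near 7.4 while greatly diluting tissue enzymes. The thiourea linkage is stable over this period. Even if enzymes shorten some sugar chains, the fragments remain soluble and fluorescent, so they still count towards total label. Any drift should be small beside ordinary pipetting and reading error.

Both samples will therefore return about 10 μg/mL, with no meaningful dependence on their order. This lies well within the 0.78–50 μg/mL standards, whose matching ovary content accounts for tissue background and quenching. At 600 μL per 10 mg, it corresponds to about 6 μg of labelled oligosaccharide equivalents per 10 mg of ovary, or 0.6 μg/mg. Homogenates can be collected over the session and read together as described.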